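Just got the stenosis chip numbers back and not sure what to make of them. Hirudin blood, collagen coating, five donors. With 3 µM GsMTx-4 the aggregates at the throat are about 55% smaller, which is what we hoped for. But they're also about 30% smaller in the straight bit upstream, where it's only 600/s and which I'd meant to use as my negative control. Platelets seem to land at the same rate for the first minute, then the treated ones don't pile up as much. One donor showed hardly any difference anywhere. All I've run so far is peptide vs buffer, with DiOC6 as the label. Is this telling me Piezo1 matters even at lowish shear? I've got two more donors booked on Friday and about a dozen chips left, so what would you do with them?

It might be, but so far you've shown that GsMTx-4 reduces aggregate growth in both regions, which doesn't establish Piezo1. Platelets at 600/s still experience drag and pull on one another, so that stretch is a lower-shear comparison rather than a negative control. Normal landing with less piling up suggests weaker amplification or cohesion.

My best bet is some reduction in activation, perhaps with an extra shear-dependent effect at the throat. GsMTx-4 partitions into membranes and at this dose can partly inhibit P2X1, the ATP-gated channel that supports thrombus growth in whole blood. A real Piezo1 contribution at 600/s comes next. Less likely, the peptide lowers DiOC6 brightness, which you can check today against any brightfield images. Also compare throat and upstream inhibition within each donor, because 55% versus 30% may not hold up with five. Keep the weak responder in, and check that day's aliquot and vehicle growth.

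On Friday, I'd use six chips per donor. Run four solvent-matched arms at your usual flow: buffer, 3 µM peptide, 1 µM NF449 to block P2X1, and both drugs. In each region, any drop from NF449 alone to both drugs is the peptide's effect beyond P2X1. Then run NF449 with and without peptide at a flow giving about 150/s upstream. Alternate the order, use a fresh aliquot and keep illumination low, since DiOC6 is phototoxic. Run the slow pair longer so there is enough growth to measure. With P2X1 blocked, inhibition that fades as shear falls supports a mechanical role, whereas an unchanged effect favours general dampening.

Another useful test needs no chips. Take the same blood, with and without peptide, and measure P-selectin and PAC-1 binding by flow cytometry after submaximal ADP and CRP-XL, unstirred. If those responses fall, the peptide is affecting activation without applied shear. If they hold, general dampening is unlikely, though a P2X1 effect could be missed. Aggregometry is a reasonable fallback, though stirring adds shear.

If there is blood to spare, check that the peptide blunts Yoda1-evoked calcium entry in washed platelets. That supports it reaching Piezo1, but naming the channel will ultimately take genetic evidence, such as platelet-specific knockout mice. With 0.32 U/mL apyrase and external calcium, the same prep can confirm that NF449 abolishes the response to 10 µM α,β-methylene ATP, and show how much your peptide dose reduces it.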